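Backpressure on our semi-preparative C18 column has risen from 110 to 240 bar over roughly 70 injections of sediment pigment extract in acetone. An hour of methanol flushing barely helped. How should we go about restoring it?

Most likely the inlet is clogged with fine particles or with lipids that precipitated from the acetone, and methanol shifts neither well. First check the pressure without the column, then without any guard. If the blockage is in the guard, inline filter or tubing, replace that part.

Otherwise, disconnect the detector, reverse the column if the manufacturer allows it, and wash to waste at about a quarter of normal flow. Use roughly ten column volumes per step, or 120 to 150 mL for a 250 × 10 mm column.

- If you use buffers, start with 10% methanol in water to remove salts.
- Run methanol, then isopropanol, watching the pressure because it's viscous. Warming to 40 °C helps.
- Run dichloromethane or hexane to dissolve waxes, checking seal compatibility and avoiding PEEK tubing with dichloromethane.
- Return through isopropanol and methanol, restore the flow direction, and test pressure and peak shape with a pigment standard.

A quick drop on reversal points to particles, while a gradual fall with colored eluate points to organic buildup. If neither happens, replace the inlet frit if it's serviceable. Persistent high pressure or split peaks after that means a new column.

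To prevent a repeat, use a guard and clean extracts over a small cartridge. Dilute them toward the starting mobile phase as far as pigment solubility allows before filtering through 0.2 µm PTFE, so the precipitate ends up on the filter.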